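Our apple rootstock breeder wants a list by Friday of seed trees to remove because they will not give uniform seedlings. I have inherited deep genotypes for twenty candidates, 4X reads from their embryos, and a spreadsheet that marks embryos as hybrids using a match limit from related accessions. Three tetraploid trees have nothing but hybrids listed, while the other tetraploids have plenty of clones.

Before anyone fells those three, I need to know how each scores against herself. Certain genotypes give enough background mismatch at 4X to disguise clones as hybrids, and well-behaved tetraploid neighbours cannot vouch for them.

I will order up to three independent libraries per mother, using the embryos' kit and depth, and compare homozygous match by family. If replicates sink as low as the embryos, the hybrid calls are unsupported and I must reset that limit. If they stay high, the calls stand. Friday's list will show these trees as pending, with seed flow cytometry as a cross-check.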